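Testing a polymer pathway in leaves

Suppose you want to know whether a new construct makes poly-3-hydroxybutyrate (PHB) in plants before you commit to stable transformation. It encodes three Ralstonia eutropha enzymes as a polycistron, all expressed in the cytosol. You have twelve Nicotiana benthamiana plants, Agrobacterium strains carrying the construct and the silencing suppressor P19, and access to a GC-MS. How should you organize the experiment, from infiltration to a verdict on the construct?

Plan for two infiltrations and a harvest on day 13. Reporter expression peaks on days 3–5, but a working cytosolic PHB pathway can give no detectable polymer then. The evidence for this early blank is thin, with no known detection limit, so include an early sample of your own.

1. Mix the pathway and P19 strains equally at the same OD600, either 0.5 or 1.0. Infiltrate mature leaves of four- to five-week-old plants.
2. On day 5, take the early sample and **re-infiltrate the remaining treated leaves with an identical mixture**. Handle pathway-free controls in the same way. Watch for damage, since the effect on leaf health is not established.
3. **Harvest on day 13.** This schedule gives quantifiable PHB, although timing may vary with construct output and assay sensitivity.
4. Extract 20–250 mg of tissue once in 4 mL methanol and twice in 4 mL ethanol, each for one hour at 55 °C.
5. Heat the residue for four hours at 100 °C with 500 μL chloroform, 1.7 mL ethanol, 0.2 mL HCl and 2 μL methyl 3-hydroxyvalerate as internal standard.
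6. Add 4 mL of 0.9 M NaCl and silylate 25 μL of the lower phase. Monitor m/z 189 for PHB and 203 for the standard, calibrating with pure PHB.

The polymer may simply build up slowly, or the second infiltration may reach more cells or renew the enzymes. Keep both the wait and the repeat unless a reference construct yields similarly on day 13 with and without re-infiltration.

A blank day-13 immunoblot is no reason for rejection, because the enzymes can be undetectable under conditions that yield PHB. If every GC-MS sample is blank, run PHB-spiked leaf to tell an assay fault from a construct fault.

Harvest sooner if PHB is already quantifiable, the leaves are dying or your time course shows a later decline. Otherwise, withhold the verdict until you have the day-13 measurement.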